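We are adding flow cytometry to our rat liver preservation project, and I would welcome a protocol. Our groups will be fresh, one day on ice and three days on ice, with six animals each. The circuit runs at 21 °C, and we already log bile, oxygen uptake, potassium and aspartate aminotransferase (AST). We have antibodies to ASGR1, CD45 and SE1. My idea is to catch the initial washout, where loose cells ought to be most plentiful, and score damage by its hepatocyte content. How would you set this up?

The change that matters most is to score the perfusate that accumulates during recirculation. Badly injured livers yield few intact hepatocytes at first and many later. In the washout, your three-day livers could show a share several times smaller than your one-day livers, reversing the ranking. Their cells may burst during storage or need sustained flow to detach, but the cause is unsettled.

1. Run the first 100 ml into a separate vessel, and measure its AST and potassium. High values with few hepatocytes should make you suspect severe damage.
2. Recirculate about 400 ml for three hours. Give every liver the same duration and pressure limits, because shedding changes over the run.
3. Mix and collect that perfusate before adding any fresh fluid. This is your grading sample. A closing flush tends to order groups correctly but distinguishes them less well.
4. Within an hour, pellet the cells at 200 g and stain them with your three antibodies and a nuclear dye.
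5. Gate intact nucleated cells, and take those that are ASGR1-positive, CD45-negative and SE1-negative as presumed hepatocytes.
6. Calculate 100 × hepatocytes / all nucleated cells. Give absolute numbers as well, since injured livers release fewer leukocytes and total cell output can fall by about half.
7. Plot the share against your other measurements. It should climb with AST and drop as bile output and oxygen uptake increase.

Expect almost no hepatocytes from fresh livers, a modest share after one day, and something like half of the cells after three days. Animals within a group can differ widely. Support for this readout is thin and does not extend to transplant outcomes, so use it to compare groups without passing or failing single organs. If you alter the protocol, first test the washout, recirculated perfusate and closing flush at all three injury levels, and keep a fraction that puts them in the right order.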